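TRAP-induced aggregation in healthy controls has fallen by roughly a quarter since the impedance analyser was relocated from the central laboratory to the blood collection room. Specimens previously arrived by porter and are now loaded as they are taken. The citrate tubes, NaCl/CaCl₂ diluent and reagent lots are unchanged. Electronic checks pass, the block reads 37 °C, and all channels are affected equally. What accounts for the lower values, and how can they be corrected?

The most likely explanation is that the specimens are now being tested too soon for the diluent you use. The porter journey provided an unplanned rest. Calcium in the diluent increases aggregation in rested citrated blood, but within minutes of venepuncture it can give TRAP responses that are low by about the amount you describe. The usual recommendation is to test between 30 minutes and three hours after collection.

Leave the tubes capped and undisturbed at room temperature for at least 30 minutes, away from the heated block and off any roller, then invert gently before pipetting. Write the draw time on each tube and keep to a narrow window, such as 30 to 60 minutes, or whatever matches the delay under which your reference interval was established.

To confirm this, take four tubes from each of three to five healthy donors and run one immediately and the others at 30, 60 and 120 minutes, rotating the draw order. Recovery to the former range after resting settles the question and shows where the response is stable.

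If you need immediate TRAP results, try plain 154 mM NaCl, which appears to avoid the early dip in healthy blood. Run both diluents in parallel at your working delay and at 30 minutes, and validate a separate reference interval before using it for patients. ADP needs the rest with either diluent.

If rested samples remain low, check what else changed with the move:

- The TRAP may have deteriorated through longer spells on the bench or poorer refrigeration, even though the lot is unchanged. Compare it with a freshly reconstituted vial, and switch to single-use frozen aliquots if that restores the response.
- Different operators may be preparing the test differently. Check for prewarmed diluent, the full three-minute incubation and correct volumes, with the agonist delivered into the sample. Having a central laboratory operator run the same specimen will expose this quickly.
- The room may be colder or draughtier, chilling tubes and diluent despite a correct block reading. Measure the bench temperature and move them away from vents.

Should none of these explain it, test matched, equally aged specimens on a second analyser or request a service visit, as electronic checks do not test the whole assay. Flag the results obtained without a rest, and repeat any low patient results that matter rather than applying a correction factor.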